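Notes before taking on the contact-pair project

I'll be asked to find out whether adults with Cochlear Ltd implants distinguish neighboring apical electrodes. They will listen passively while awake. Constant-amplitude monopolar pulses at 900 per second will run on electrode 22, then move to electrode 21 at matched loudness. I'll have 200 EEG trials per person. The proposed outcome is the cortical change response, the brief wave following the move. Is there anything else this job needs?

The pulses have constant amplitude on both contacts, so what changes is the place of stimulation. That settles which response I need.

I would distrust the change response alone if the job were to find how shallow a modulation someone encodes. When adult Cochlear Ltd users get 40-Hz modulation on one apical electrode at this pulse rate, 200 trials usually fail to reveal it at 25–75% depth. Most nevertheless have a steady-state response at 50–75%, meaning that their neural activity keeps time with the modulation. A threshold taken from the change response then sells their encoding short.

Here there is no 40-Hz envelope to keep time with, and no depth threshold to misjudge. Searching the spectrum for such locking would tell me nothing about the two contacts. Electrode discrimination is a question that the change response suits.

I'll therefore do the ordinary analysis. I'll align trials to the move, exclude the largest 5% by peak-to-peak amplitude, and apply a 14-Hz low-pass filter. Then I'll run Hotelling's T² on the following waveform and report p below 0.05 as evidence that the cortex distinguished the contacts.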